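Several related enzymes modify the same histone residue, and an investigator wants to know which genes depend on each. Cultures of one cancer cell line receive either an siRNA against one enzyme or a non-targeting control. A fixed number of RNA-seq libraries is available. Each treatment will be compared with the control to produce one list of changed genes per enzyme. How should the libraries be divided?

The customary answer is to divide them evenly, but that presumes every siRNA has something to remove. Consider how a measured change arises. As a rough model:

observed change = response per unit of enzyme lost × starting amount × fraction removed + off-target effects + noise.

Only the first term identifies target genes. As the starting amount approaches zero, that term vanishes however good the transfection is. The other two remain, so a gene list can still appear. Replication reduces noise but preserves off-target effects. The starting amount must therefore be established before libraries are assigned.

It cannot be assumed from reputation. NSD1 is broadly expressed and has published phenotypes in HepG2, yet its mRNA in that line is only about 1% of TBP or less. The discrepancy is unresolved, and an NSD1 knockdown there will probably consist of the last two terms alone. The procedure follows from this.

1. Estimate each starting amount from control RNA-seq, preferably two independent datasets. Parts per million equals 1,000,000 × gene value / protein-coding total. Compare with TBP and regard values below roughly 1 as doubtful. Avoid percentiles, because the many silent genes flatter a nearly silent one.

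2. Because stocks can differ, measure yours by RT-qPCR beside an expressing line, with a control lacking reverse transcriptase. Read raw Ct values, since the fraction removed means little near background.

3. Because protein does the work, run a western too. A correctly sized band lost on knockdown justifies an arm despite low RNA.

4. Move libraries from undetectable targets to independent siRNAs or a double knockdown, keeping total siRNA equal. Study the missing enzyme in an expressing line.

5. Revise predictions, because the remaining enzymes must supply the mark. Their targets may not transfer to cells with the full family.

6. Before sequencing, verify a fall from a measurable baseline and blot each mark against total H3. Afterwards, separate real targets from off-target effects with independent reagents or rescue.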